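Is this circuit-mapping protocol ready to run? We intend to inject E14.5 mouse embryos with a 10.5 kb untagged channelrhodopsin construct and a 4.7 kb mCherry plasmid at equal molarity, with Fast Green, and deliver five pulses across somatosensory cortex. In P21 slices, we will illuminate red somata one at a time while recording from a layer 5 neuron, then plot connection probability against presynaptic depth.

**Best answer:** Your map relies on two differently sized molecules ending up in the same cells. Anything driven electrically through a porous material is liable to be sorted on the way, with the less hindered species going farther.

That is probably why a small plasmid labels earlier-born, deeper neurons that a large partner misses: those cells have already moved away from the ventricle when the pulses arrive. The large one is biased toward later-born, superficial neurons, although you might have expected it to dilute out before their birth. Some of your deepest red cells will therefore have no opsin. They won't fire, you will score them as unconnected, and connectivity will seem to fall with depth.

Change the marker first, because equal molarity doesn't remove this bias. A length mismatch suits staggered labelling, whereas you need matched mobility. Pad the mCherry plasmid with inert DNA to about 10.5 kb, compare supercoiling by running both stocks uncut, and keep them cold. Stay at or below about 4 µg/µL in total. Then, in pilot slices, patch red cells along the deep edge of the band and check that light makes them spike.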